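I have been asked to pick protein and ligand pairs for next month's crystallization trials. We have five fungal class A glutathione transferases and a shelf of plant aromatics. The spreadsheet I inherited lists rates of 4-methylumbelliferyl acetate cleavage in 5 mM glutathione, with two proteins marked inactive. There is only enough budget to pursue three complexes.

My shortlist depends on affinities, and those depend on having a reporter for each protein. Can I trust "inactive"? This family can split the ester slowly by itself, and glutathione helps some members while shutting others down. If it does so by covering the ligand site, those two rejects might be just what I want.

I'll retest all five at 2 µM with 200 µM ester for an hour, with and without glutathione. Each condition gets its own protein-free blank, since the thiol releases fluorophore too. A clear excess slope in either keeps the protein in play. I also need a quiet mock purification and more product than enzyme.

Next I'll vary ester and aromatics with glutathione left out, compare competitive and noncompetitive fits, and shortlist soluble ligands with low Ki. I must check product standards for quenching, or I could spend the budget on compounds that merely dim the signal.

The shared site is only inferred from limited kinetics, so I'll titrate glutathione before deciding whether it belongs in any crystallization drop.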